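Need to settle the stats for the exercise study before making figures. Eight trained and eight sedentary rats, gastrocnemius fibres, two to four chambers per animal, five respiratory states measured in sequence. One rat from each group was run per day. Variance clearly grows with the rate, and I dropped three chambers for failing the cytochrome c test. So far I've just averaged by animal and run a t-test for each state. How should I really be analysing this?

Fit one linear mixed model to the log-transformed rates. Averaging by animal was right, since the rat is your experimental unit, but separate t-tests ignore the day pairing and can't show whether training affects the states differently.

Log each chamber's rates to handle the growing variance, then average per rat and state. In R, use lmer(lograte ~ group*state + (1|day) + (1|day:state) + (1|rat)), with unique rat IDs and Kenward-Roger degrees of freedom. The interaction tests whether the proportional training effect varies between states. Use emmeans to get trained/sedentary ratios with 95% confidence intervals, applying Holm correction across all five comparisons (set by = NULL when adjusting).

Check residuals by state, since logging can make low rates noisy. If the spreads differ badly or the fit is unstable, t-tests on the log values, paired by day and Holm corrected, are a sound alternative.

Dropping the three chambers is fine if you applied one cytochrome c threshold throughout. Report it and the exclusions per group, and check whether including them changes the conclusions. In the figures, show one point per rat, with geometric means and confidence intervals.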